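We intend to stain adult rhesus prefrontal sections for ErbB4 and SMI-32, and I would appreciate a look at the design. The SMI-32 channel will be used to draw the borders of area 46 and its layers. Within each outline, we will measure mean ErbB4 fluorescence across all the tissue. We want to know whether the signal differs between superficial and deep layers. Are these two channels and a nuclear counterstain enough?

Yes, that panel suits your question. Trouble with this antibody pair arises when someone takes a few double-labeled profiles as evidence that pyramidal neurons express ErbB4. In area 46, SMI-32 also picks out dendrites of some large multipolar cells bearing the receptor, so that claim would need confocal morphology and an independent principal-cell marker.

You are using SMI-32 to draw boundaries. Those depend on the overall staining pattern, and the identity of a few cells will not move them.

Hide the ErbB4 channel while you draw. Locate area 46 from sulcal landmarks and its SMI-32 pattern, then use the stained bands in layers III and V, together with the counterstain, to place the laminar borders. Transfer the outlines to the receptor channel, subtract background, and keep acquisition settings constant. Average the sections within each animal before comparing depths.

Go ahead with the stains you have chosen, and report the result as ErbB4 signal by layer.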